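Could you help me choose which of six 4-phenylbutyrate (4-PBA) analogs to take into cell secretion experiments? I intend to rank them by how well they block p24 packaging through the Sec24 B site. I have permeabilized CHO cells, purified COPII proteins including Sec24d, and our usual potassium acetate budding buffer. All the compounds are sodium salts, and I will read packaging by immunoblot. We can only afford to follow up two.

Build the ranking on reactions run in chloride. In human Sec24a crystals grown in 500 mM acetate, acetate sits on the B-site arginines that grip export signals and 4-PBA. Whether it competes at budding concentrations, or on Sec24d, is unknown, but competition could hide part of each compound's effect and blur your shortlist.

1. Permeabilize and first wash the cells as usual.
2. Do the final wash and budding in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2.
3. Keep coat protein stocks in 500 mM NaCl so that they bring no acetate back.
4. Match each compound with an equimolar NaCl control, and include no-coat reactions.
5. Divide packaged p24 by packaged syntaxin 5, which does not need the Sec24d B site, to correct for vesicle yield.

Include 10 mM 4-PBA as your reference, and expect it to cut corrected packaging by about half. Chloride supports this assay, though it has not been compared directly with acetate. Advance the two analogs that lower corrected packaging most at equal doses.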